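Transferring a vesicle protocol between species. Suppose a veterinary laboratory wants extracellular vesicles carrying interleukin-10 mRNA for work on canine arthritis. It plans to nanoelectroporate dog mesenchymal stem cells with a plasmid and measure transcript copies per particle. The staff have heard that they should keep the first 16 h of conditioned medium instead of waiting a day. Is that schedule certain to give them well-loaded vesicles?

No. The schedule works in human adipose-derived mesenchymal stem cells expressing BMP-2 and VEGF-A, and timing is untested for other cells and transcripts. In the human cells, vesicle mRNA is highest about 8 h after nanoelectroporation and then declines rapidly. Particle release crests near 12 h, and cellular mRNA remains abundant for over a day. A long collection therefore lowers average loading while the culture still looks productive.

For dog cells, neither an 8 h peak nor a long export delay should be assumed. Starting at poration, remove and replace the medium every 4 h for 24 h. Count the particles in each fraction, and measure interleukin-10 mRNA by RT-qPCR on DNase-treated vesicle RNA. Include a reaction without reverse transcriptase, because leftover plasmid also amplifies. This direct measurement matters most, as neither cellular expression nor particle number shows what the vesicles contain.

The fraction richest in transcript marks the cargo peak. The laboratory should set its production window around that fraction, extending it through the peak of particle release provided those vesicles still carry the message.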